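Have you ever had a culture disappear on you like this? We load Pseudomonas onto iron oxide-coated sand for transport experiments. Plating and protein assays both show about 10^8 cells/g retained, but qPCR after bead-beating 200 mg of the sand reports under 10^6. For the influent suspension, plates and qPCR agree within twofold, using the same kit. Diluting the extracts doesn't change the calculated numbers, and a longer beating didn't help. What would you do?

Your DNA is most likely sticking to the iron oxide as soon as the cells break, and 200 mg of sand is plenty to do that. Its phosphate backbone binds strongly to those surfaces, which explains why the influent works and longer beating doesn't help. The dilution result argues against inhibition, and plating shows that the cells are there.

I'd keep the sand out of the bead tube. Detach the cells first, using your plating procedure or mild sonication in 0.12 M sodium phosphate at pH 8. Let the grains settle, wash them twice more, spin the pooled supernatants at 10,000×g for 30 minutes and bead-beat only that pellet. Shed iron fines can still bind DNA, so keep phosphate in during lysis. Separation leaves some cells behind and doesn't improve yield from every material, so compare it with direct extraction.

For that direct extraction, add phosphate before lysis to compete for the binding sites. Start with about 200 mM sodium phosphate at pH 8 in the lysis mixture, and compare 100 and 500 mM. If that isn't enough, pretreat the sand with skim milk, around 40 mg/g, or salmon sperm DNA. Run a blank and an influent sample with each additive, since high phosphate can upset some kits' purification chemistry.

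To confirm the cause in an afternoon, put a known amount of Pseudomonas DNA through the extraction with no sand, uncoated sand, sterile coated sand, and coated sand plus phosphate. Loss on coated sand that phosphate rescues settles it. If the DNA disappears only when it is beaten with sand, coated or not, suspect shearing and beat more gently.

Check either method against sand carrying known cell numbers across your working range, because adsorption losses are usually worst at low loadings.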